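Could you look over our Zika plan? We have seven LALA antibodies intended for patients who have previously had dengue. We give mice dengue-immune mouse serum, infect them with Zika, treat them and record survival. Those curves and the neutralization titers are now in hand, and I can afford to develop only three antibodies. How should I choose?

The usual choice is the top three by survival, but that ranks them against mouse antibodies, which your patients won't have. Treatment seems to work partly by outcompeting the enhancing antibodies, and repertoires differ between species. Your failures might protect against human serum.

Keep all seven and retest with sera from at least two dengue-convalescent people, unpooled.

First, find each serum's peak enhancing dilution on K562 cells. Incubate virus with that dilution for 30–45 minutes, then equally long with candidate, and add cells. At 48 hours, divide the percentage infected by that with serum alone. A ratio under about 0.5 at 1,000 ng/mL is encouraging, and probably a better guide across epitopes than your titers, but it cannot justify dropping anything alone.

Next, pilot each serum's dose in mice and repeat your survival experiment, including nonbinding LALA, known protective antibody and nonimmune serum controls. Cut on those results, using mouse serum only to break ties.

This reasoning comes from limited dengue evidence, so check that the ratios track survival with Zika.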